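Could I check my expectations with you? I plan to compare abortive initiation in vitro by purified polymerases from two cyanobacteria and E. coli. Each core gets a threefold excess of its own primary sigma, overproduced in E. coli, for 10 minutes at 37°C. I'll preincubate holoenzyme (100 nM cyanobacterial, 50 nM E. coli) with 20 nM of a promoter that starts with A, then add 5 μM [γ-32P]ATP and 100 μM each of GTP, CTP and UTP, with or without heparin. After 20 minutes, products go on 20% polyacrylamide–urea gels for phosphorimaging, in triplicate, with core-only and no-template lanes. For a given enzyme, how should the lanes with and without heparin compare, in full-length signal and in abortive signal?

The γ-phosphate is retained only at the 5′ end of a transcript initiated with ATP, so every product carries one label and band intensity counts molecules regardless of length. Heparin, added with the nucleotides after open complexes have formed, captures free polymerase. An enzyme that finishes a transcript and leaves the DNA therefore cannot start again. An enzyme releasing an abortive RNA stays on the promoter, however, and can keep cycling. Without heparin, the 2.5- to 5-fold excess of enzyme can also reload each cleared promoter, making more of both products.

Heparin can additionally strip unstable open complexes. To erase the abortive signal, this would have to outpace initiation, which is somewhat slowed by having only 5 μM of the starting nucleotide. Stable preformed complexes should initiate well before being lost, and nothing given points to an unusually unstable promoter. Near-total loss of both products would be the sign of that exception.

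Reconstitution with recombinant sigma might also alter initiation. Primary sigma normally binds core reversibly, though, and a threefold excess for ten minutes should form ordinary holoenzyme. Incomplete assembly would mainly lower the total signal, and the same preparation supplies both lanes, so it should not reverse their comparison.

For a given enzyme, the full-length band should be weaker with heparin, being limited to at most one transcript per active template, while the lane without it accumulates multiple rounds. The abortive ladder should persist with heparin, potentially in large molar excess over full-length RNA. It will usually be somewhat weaker too, because later rounds are lost, but may change little if most of it comes from complexes that cycle without escaping. The abortive to full-length ratio should thus be similar or higher with heparin, with the exact factors depending on each enzyme's escape and recycling rates.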